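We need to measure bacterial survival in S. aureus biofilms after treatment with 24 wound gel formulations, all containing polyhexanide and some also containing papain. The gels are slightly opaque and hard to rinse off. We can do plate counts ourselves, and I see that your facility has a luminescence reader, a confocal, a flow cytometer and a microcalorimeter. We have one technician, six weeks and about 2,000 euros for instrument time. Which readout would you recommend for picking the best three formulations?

I'd use plate counts with a validated neutraliser. Opaque gel interferes with optical readings, and polyhexanide's membrane damage makes live/dead stains unreliable.

- In week one, validate neutralisation, since clinging gel keeps killing after sampling. Try Dey-Engley broth, confirming that about 100 CFU added to neutralised gel recover comparably to controls.
- Also compare sonicated samples with and without papain microscopically, since it may split clumps, raising counts and masking killing. If clumping differs, adjust sonication for all gels until it matches without harming viability.
- In weeks two to four, screen all 24 on coupon biofilms in duplicate across three runs, with fixed gel mass, 24 hour exposure, and untreated, gel base and papain-only controls. Sonicate coupon and gel together in neutraliser so detachment isn't mistaken for killing, then spot plate.
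- Use the remaining fortnight to retest the best six, shortening exposure if they tie.

Spend the instrument budget on microcalorimetry of the finalists, which detects regrowth through opaque gel without rinsing.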